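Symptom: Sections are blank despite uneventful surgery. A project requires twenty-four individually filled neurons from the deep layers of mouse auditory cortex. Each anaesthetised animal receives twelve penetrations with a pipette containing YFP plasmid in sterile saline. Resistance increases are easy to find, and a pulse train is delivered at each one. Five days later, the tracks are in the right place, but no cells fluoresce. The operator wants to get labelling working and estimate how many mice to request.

The usual response is to keep the saline and press harder or raise the voltage, which leaves the likeliest cause untouched. Saline and artificial cerebrospinal fluid allow normal cell detection in mouse cortex while labelling can fail completely. Sodium may harm permeabilised cells, but this has not been tested.

1. Change the filling solution first. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and a fluorescent dye to show blockages, and filter.
2. Take a 4–12 MΩ pipette into the brain at about 150 mbar. Reduce this to 15 mbar at search depth.
3. Move at 2 µm per second, stopping when resistance has climbed over successive steps to 8–10% above baseline.
4. Vent the pressure, with no suction. A further climb suggests good contact. After a sharp drop, clear the tip and search again.
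5. Watch for spikes for 1–2 minutes. If there are none, give single 2–5 ms injections of 10–200 nA, and abandon contacts that stay silent.
6. Electroporate for about a second at 50 Hz, using 0.5–2 ms pulses and starting near −12 V.
7. Record each position and depth, keep sites at least 200 µm apart, and perfuse 4–7 days later.

For the animal request, divide cells needed by the product of penetrations per mouse, yield per penetration and usable fraction. Plan on roughly one labelled cell per six penetrations, although spike confirmation and tuning may improve this. If 0.7 of cells are complete and in the right layer, you need about eighteen mice, plus pilots.

Process two or three brains first, match cells to the log, and revise both rates. If they are still blank, recheck the solution and plasmid. If you see clusters, reduce the voltage. The solution advice comes from one laboratory's work in anaesthetised mouse cortex, so it does not override a saline protocol already validated in your preparation.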